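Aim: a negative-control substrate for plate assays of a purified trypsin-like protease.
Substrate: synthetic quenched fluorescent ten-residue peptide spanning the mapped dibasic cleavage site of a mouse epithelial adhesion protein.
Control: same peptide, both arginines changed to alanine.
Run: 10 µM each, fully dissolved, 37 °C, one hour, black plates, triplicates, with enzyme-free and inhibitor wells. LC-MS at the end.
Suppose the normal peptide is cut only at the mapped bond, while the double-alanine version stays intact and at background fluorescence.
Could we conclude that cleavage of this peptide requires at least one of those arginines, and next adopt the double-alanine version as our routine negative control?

Replacing arginine with alanine works as a control for trypsin-like enzymes because their specificity pocket holds a positively charged side chain, which alanine cannot supply. The logic is cleanest when the substitution removes that contact without hiding the substrate in some other way. In a folded protein I would worry about changing the structure around the site, but a ten-residue peptide has little stable structure to lose. Removing two charges could make it less soluble, yet both peptides are fully dissolved at the working concentration, so precipitation does not explain the difference.

The fluorescence readout depends on cleavage separating the dye from its quencher. A dark well alone could conceal a cut outside that pair, or a dye that no longer responds. Here, though, LC-MS shows directly that the double-alanine peptide remains intact. It also places the normal peptide's only cut at the mapped bond, so I am not mistaking cleavage elsewhere for the event of interest.

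Could the enzyme simply be inactive, or the normal peptide be falling apart unaided? Cleavage of the normal peptide in the same run answers the first, and the enzyme-free wells cover the second. The inhibitor wells test whether the activity behaves as expected. A trace contaminant with similar specificity is conceivable even in a purified preparation, but it would not undo a conclusion about which residues this peptide needs in order to be cut.

That leaves the scope of the claim. Changing both arginines together cannot tell me which one matters, or whether either would suffice, but "at least one" claims neither. Single substitutions would answer a finer question that choosing a negative control does not require. Nor does the claim extend to the full adhesion protein in tissue, and the intended routine use is the same kind of plate assay in which the control is being tested.

Given those results, I would conclude that cleavage of this peptide requires at least one of the two arginines under these conditions, and adopt the double-alanine version as the routine negative control.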